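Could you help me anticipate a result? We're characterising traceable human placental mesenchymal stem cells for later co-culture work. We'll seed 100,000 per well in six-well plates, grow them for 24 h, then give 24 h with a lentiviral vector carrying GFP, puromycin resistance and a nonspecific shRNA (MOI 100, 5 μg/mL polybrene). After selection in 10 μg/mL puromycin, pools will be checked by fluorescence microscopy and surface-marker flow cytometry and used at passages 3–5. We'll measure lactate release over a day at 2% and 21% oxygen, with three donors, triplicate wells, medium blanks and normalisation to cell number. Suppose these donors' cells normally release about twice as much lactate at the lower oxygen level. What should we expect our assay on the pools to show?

Let's start with what produces the difference. At 2% oxygen, HIF stabilisation increases glucose uptake and glycolysis and diverts pyruvate towards lactate. To lose a twofold response, we would need our labelling procedure either to disable that pathway or to push glycolysis near its ceiling in air.

Could the construct do that? GFP costs some protein synthesis and produces about one peroxide molecule as each chromophore matures, but both burdens are small beside normal cellular turnover. The nonspecific shRNA could cause some off-target or innate immune effects at high copy number, yet we have no reason to expect it to silence oxygen sensing. Even a 20% rise in baseline lactate, with no rise in the hypoxic value, would leave a ratio of about 1.7.

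Next we consider lasting stress from transduction and selection. Polybrene can slow MSC proliferation, and MOI 100 followed by 10 μg/mL puromycin is a firm treatment that may favour highly expressing cells. However, we are assaying resistant, expanded pools after the virus and polybrene have been removed. Both oxygen groups share that history, and normalising to cell number largely handles growth differences. Erasing the response would take widespread deterioration, which we would probably notice as enlarged cells that fail to expand.

Finally, could lactate in the serum hide our signal? If we assay roughly 100,000 cells in 2 mL, a rough release of 5–10 pmol per cell per day adds 0.25–0.5 mM in air and twice that in hypoxia. That is measurable above a typical serum background, which our medium blanks subtract.

We should therefore expect the GFP-positive pools to release about twice as much lactate per cell at 2% oxygen as at 21%, much like the original cells. Absolute rates and exact ratios will vary among the three donors, but the labelling should leave the response intact.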